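**Screening displayed peptides on beads**

A protein fragment fused to the fluorescent tag mCherry gathers at a bacterium's poles, while mCherry alone stays diffuse. It is easy to conclude that the fragment needs no help. Yet the tag can be essential, probably because it weakly pairs up fragments that cannot localize singly.

When a behaviour takes two components, finding one inactive alone does not clear it.

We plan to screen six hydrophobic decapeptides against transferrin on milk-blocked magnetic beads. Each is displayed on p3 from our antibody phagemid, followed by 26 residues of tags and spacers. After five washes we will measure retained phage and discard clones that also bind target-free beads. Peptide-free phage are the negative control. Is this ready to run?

Not with that rejection rule. The decapeptide corresponds to the fragment, the tagged linker to mCherry, and peptide-free phage to the tag-only control. Stickiness requiring both peptide and linker would pass unnoticed in that control, and we would discard a useful binder.

In milk-blocked wells, a long tagged linker can make a selective aromatic peptide look nonspecific. The mechanism is unknown, so the pairing explanation should not be borrowed from mCherry. On beads the effect is a suspicion, to be tested before any rejection:

1. Rebuild each suspect as signal peptide, peptide, three alanines and p3, deleting the tags and any intervening amber codon.
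2. Compare both versions at matched virion concentrations, in dilution series on target-coated and blocker-only beads. Include peptide-free phage for each vector.
3. If background persists, investigate binding to the beads or blocker.
4. If background falls and target binding remains, keep the peptide in the short vector.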